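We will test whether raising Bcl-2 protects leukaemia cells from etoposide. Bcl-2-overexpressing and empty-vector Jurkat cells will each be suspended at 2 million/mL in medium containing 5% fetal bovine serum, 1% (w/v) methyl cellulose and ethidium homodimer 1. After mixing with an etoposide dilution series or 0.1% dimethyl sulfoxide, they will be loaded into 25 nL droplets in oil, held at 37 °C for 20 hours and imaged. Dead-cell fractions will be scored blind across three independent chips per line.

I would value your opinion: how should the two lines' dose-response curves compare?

Etoposide poisons topoisomerase II, and the resulting DNA breaks kill Jurkat cells mainly through the mitochondrial pathway, which Bcl-2 restrains. If I imagine getting a misleading comparison despite healthy vehicle controls, what could have caused it?

I first consider the methyl cellulose, which might slow growth and so reduce sensitivity to a drug that works best in cycling cells. Vehicle death counts wouldn't reveal that. However, it is an inert thickener routinely used at about 1% to grow blood cell colonies, and both lines receive it. It would have to nearly abolish the response, or affect one line selectively, to change the conclusion. Neither is likely in 20 hours, especially as roughly 50 cells per droplet is simply the density of a well-grown flask.

Loss of drug into the oil would also be invisible in the vehicle controls. But etoposide is fairly polar and should stay largely in the aqueous phase, particularly with the usual fluorinated oils. Modest loss would shift both curves together, and only severe loss would flatten them enough to conceal protection.

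Finally, I wonder whether 20 hours is too early, since ethidium homodimer enters only after membranes fail, which lags behind the onset of apoptosis. This probably will understate eventual death and may keep the curves from reaching a plateau. Still, etoposide at tens of micromolar should kill enough control cells by then to separate the lines, so I'd extend the series to roughly 50–100 µM with matched solvent.

I expect both lines to start from similarly low background death, with the empty-vector curve rising with dose and the Bcl-2 curve lying clearly below it, shifted to the right and probably flatter. The Bcl-2 line may never reach 50% death, in which case I'd compare dead fractions at matched doses. That would show protection from death at 20 hours, though not necessarily preserved ability to divide.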